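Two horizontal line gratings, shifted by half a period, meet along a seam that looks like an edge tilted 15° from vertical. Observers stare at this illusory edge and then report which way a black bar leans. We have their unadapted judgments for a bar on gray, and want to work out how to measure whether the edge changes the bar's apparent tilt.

Write apparent vertical as b = v + c + A, where v is the observer's bias, c the background's bias, and A the aftereffect. Subtracting an unadapted baseline on the same background leaves A.

But A itself shrinks when adaptor and test backgrounds differ, even at equal mean luminance. On gray, A ≈ 0 could therefore mean either absent or hidden transfer.

It follows that the bar should be drawn over the adaptor's horizontal lines, with their offsets removed. Compare A there, within observers, against A on gray and on orthogonal lines.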